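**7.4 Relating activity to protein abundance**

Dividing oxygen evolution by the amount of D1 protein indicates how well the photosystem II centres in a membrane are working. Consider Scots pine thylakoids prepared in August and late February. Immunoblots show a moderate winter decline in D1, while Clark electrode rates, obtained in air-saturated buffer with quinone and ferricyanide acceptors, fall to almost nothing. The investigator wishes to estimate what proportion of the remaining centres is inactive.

The numerator must be remeasured first. Illuminated pine thylakoids consume oxygen despite the acceptors, more strongly after cold acclimation, so working centres appear inactive. Dark subtraction cannot correct this.

Bring the chamber to zero oxygen with nitrogen, add the sample in darkness, and bubble back to zero. Seal, illuminate promptly, and divide the early net rate by D1 content. One minus the February-to-August ratio of these values approximates the inactive share, assuming August centres all work. As supporting evidence is limited, verify the interference with parallel aliquots in air.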